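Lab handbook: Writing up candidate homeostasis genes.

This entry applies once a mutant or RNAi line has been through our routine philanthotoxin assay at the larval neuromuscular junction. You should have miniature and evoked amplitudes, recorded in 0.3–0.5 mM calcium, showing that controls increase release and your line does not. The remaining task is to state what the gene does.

Such genes usually get labelled "required", yet low calcium can completely mask potentiation, even in muscle knockdowns that otherwise transmit normally.

1. Rerun both genotypes, treated and untreated, at 1.5 mM calcium with unchanged magnesium, because compensation may reappear.
2. Use two-electrode voltage clamp, because nonlinear summation hides deficits.
3. Compare quantal content (mean evoked/mean miniature amplitude) within genotypes, because baselines may differ.
4. Treat at 0.3 mM, then record immediately at 1.5 mM, because full compensation here implicates expression rather than induction.
5. Reserve "required" for failure throughout with compensating controls, and state the range, because untested concentrations may behave differently.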